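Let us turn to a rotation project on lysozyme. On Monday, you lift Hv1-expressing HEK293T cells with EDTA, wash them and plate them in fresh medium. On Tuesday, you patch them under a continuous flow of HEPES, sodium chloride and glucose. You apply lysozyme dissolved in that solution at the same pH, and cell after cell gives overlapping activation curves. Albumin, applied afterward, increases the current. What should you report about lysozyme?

You should report no detectable activation at that concentration. Now, when would we distrust such a result? We would worry if EDTA or EGTA were bathing the cells during recording, because either one pushes Hv1 activation about 40 millivolts negative in this cell line and can hide an activator. But your EDTA was washed away on Monday, and albumin shows that Tuesday's channels could still respond. So fit the curves, subtract each cell's baseline midpoint from its midpoint in lysozyme, and give the mean difference with its confidence interval.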